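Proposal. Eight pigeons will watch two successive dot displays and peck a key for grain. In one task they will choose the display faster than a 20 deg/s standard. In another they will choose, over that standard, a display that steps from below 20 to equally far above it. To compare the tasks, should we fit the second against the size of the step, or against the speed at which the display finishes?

Review. The rewarded display differs from its rival in more than the property you mean to teach. Reward reinforces any cue that works, and a threshold stated in terms of the intended cue can be much larger than the difference the subject is really resolving.

A bird offered a step from 16 to 24 can earn its grain by choosing whichever display ends faster, much as your other task trains it to do. It resolves 4 deg/s, while the step axis records 8. Dividing by the starting speed would widen the gap, turning 0.20 into 0.50, and you would conclude that pigeons are poor at seeing acceleration. Whether they take this shortcut is only a suspicion. But under independent noise, even a bird comparing the changes themselves would look about 1.4 times worse on that axis.

Use the finishing speed, because the comparable threshold is the separation between the displays. Plot (finishing speed − 20)/20 beside (test speed − 20)/20, both at 75% correct, and keep step size as a labelled secondary result. Estimate each bird's ratio with a confidence interval. A value near 1 would fit endpoint comparison without proving it, and 0.71 would fit comparison of changes. Reserve any claim of a deficit for a ratio reliably above 1.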